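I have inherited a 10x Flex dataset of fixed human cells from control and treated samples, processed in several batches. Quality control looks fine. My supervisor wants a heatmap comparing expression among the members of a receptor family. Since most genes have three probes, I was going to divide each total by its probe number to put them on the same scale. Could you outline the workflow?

Look at the individual probes before choosing that denominator. Often just one or two carry a gene, and the others can be hundreds of times weaker. Dividing by three leaves a receptor with one good probe looking about a third as abundant as an equally expressed receptor with three.

Load the raw probe-by-barcode matrix and subset it to your accepted cells. With all conditions pooled, average each probe over every cell, including those with no counts. Divide that mean by the largest for the same gene, and set aside probes scoring under 0.2. Losing a quarter to a third would be unsurprising, although that expectation rests on little evidence, so check your own distribution and repeat at 0.1 and 0.3. Distrust the ratios for barely detected receptors.

Apply a single retained list to every batch. Per cell, compute retained counts / number of retained probes, and normalize afterward. Verify that dominant probes appear in the expected cell types, since strong signal can be off-target.

Finally, draw the heatmap from ordinary sums too. The adjusted version is not known to be more accurate, so emphasize patterns that both share.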